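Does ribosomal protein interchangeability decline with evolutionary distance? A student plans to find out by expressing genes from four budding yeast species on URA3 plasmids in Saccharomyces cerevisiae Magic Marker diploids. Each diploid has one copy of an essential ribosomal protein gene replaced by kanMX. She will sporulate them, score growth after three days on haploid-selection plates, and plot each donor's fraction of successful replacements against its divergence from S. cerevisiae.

A plot made straight from these plates could understate interchangeability and present missed rescues as evolutionary incompatibility.

**1. Why might the fractions be too low?**

Each fraction treats a plate without rescue as a gene that cannot work. Yet with some budding yeast genes, Magic Marker plating can miss about a third of real complementation. Partial rescue can be missed, as can rescue by the host's own gene. Losses of that size could change how the donors rank.

**2. How can she tell whether a negative is real?**

She should transform the ordinary heterozygous deletion strain with the donor construct, empty vector and the native gene, each separately. After overnight growth without uracil and two water washes, the cells sporulate for five days in 2% potassium acetate at 1–1.5 OD600 units per mL. She then dissects tetrads on nonselective medium, waits about a week, and replicates onto YPD with G418, 5-FOA and uracil-free medium.

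Empty vector should never exceed two survivors per tetrad, whereas rescue sometimes gives three or four. Any G418-resistant spore that fails on 5-FOA counts, whatever its size, because it has the deletion and requires the plasmid. Consistently smaller colonies than the native gene gives mean partial rescue. A negative stands when both controls work and many wild-type spores grow without uracil, but no deletion spore is rescued.

**3. Which negatives must she dissect before plotting?**

Laboratories differ in their results with this plating, so her own comparison decides. She should dissect a few negatives while replating them with both controls, also trying more cells and more time. If a plating condition reproduces the tetrad calls and the native controls pass, she can use it throughout and dissect the negatives that drive the trend. Otherwise, she dissects them all. She should then plot, for each donor, full plus partial rescues divided by the number of genes resolved.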